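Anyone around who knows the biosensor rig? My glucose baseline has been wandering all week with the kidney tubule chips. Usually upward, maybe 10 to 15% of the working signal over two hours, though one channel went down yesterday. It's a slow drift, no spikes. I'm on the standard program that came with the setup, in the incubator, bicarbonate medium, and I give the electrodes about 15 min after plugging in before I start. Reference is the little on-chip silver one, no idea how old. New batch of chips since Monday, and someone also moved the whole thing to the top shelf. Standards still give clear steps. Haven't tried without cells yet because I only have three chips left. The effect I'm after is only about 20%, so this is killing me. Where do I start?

My best bet is too little settling time, since temperature, CO2 and the electrodes can all take over an hour. Try these in order.

1. Gas and warm the medium overnight, then leave the electrodes polarised in place for two hours before recording.
2. Compare the silver reference with a good Ag/AgCl in medium. If it wanders more than a few mV, rechloride it or use an external one. Clear steps don't rule this out.
3. Move back to the old shelf and log the temperature, as each degree shifts the signal several percent.

Test cell-free on a spent chip to save your three. If that stays flat from the start, suspect the cells or new batch. Should drift persist, bracket each measurement with a standard and interpolate. If your program stops the flow, also try running it continuously, since the enzyme's peroxide can build up in a few still microlitres and read as extra glucose.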